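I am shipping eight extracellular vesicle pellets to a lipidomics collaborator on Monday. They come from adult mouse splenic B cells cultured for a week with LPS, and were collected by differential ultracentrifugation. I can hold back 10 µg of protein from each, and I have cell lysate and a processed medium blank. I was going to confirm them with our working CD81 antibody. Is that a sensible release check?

Go ahead and blot for CD81, loading 10 µg per lane without reducing agent beside your lysate and blank. CD9 would be needed if these cells had received only IL-4, because vesicles from such cultures do not reliably show CD81 or CD63. Yours received LPS, which gives strong vesicle CD81. Cut the membrane near 50 kDa and probe the top for calnexin. Ship pellets that show CD81 above the blank and no calnexin, provided the lysate is calnexin-positive. Check a known positive sample before rejecting any pellet without a band.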